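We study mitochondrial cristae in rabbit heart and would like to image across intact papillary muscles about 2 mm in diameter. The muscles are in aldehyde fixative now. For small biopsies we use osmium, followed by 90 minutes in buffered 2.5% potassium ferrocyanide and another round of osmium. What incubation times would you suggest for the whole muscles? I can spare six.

Osmium already deposited in tissue can be washed out by a separate ferrocyanide bath, and the outside loses it first. Stretching that bath by the square law therefore cannot guarantee even staining, while your present 90 minutes may undertreat the muscle's axis. Greatly prolonged soaking at room temperature risks disintegration.

Brain blocks of this thickness can stain well with 17–22 hours at room temperature and then additional osmium. However, tolerance differs among laboratories, and guidance from brain may not hold for heart. Unless you find a complete protocol validated for comparable muscle, use your spares this way.

1. Osmicate all six, starting from roughly 22 hours × (diameter/4 mm)², or 5.5 hours, in buffered 2% OsO4. This is a brain-based estimate, so bisect one and continue if its middle is unstained.
2. Give the others 1.5, 6, 12, 18 and 24 hours of room-temperature ferrocyanide, respectively.
3. Finish them alike, retaining the second osmium.
4. Compare superficial and axial cristae in electron micrographs. Bleached margins, pale halos around vessels or fraying suggest overexposure, whereas indistinct axial membranes suggest underexposure.

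Use the shortest duration that resolves cristae in both places.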